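A fluorescent geminin reporter is used to tell when a living cell starts copying its DNA. In steadily cycling breast epithelial cells, it does this well. After growth-factor starvation, however, detectable synthesis trails the signal, possibly because of replication stress, and the usual rule dates replication too early.

An inhibitor dose is likewise meant to guarantee an effect. A concentration that shuts down mitochondrial respiration in human cancer cells can leave it running in mouse melanoma cells, possibly because the binding site differs. In both cases, a relationship measured in one setting is mistaken for a constant, and the new system is credited with the old one's behaviour.

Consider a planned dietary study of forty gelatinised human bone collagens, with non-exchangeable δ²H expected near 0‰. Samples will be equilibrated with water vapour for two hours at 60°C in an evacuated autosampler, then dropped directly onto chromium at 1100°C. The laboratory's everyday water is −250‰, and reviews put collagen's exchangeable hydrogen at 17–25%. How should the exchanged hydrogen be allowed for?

The review figure corresponds to the reporter timing and the borrowed dose. Its home setting is mostly offline equilibration, where re-adsorbed vapour may enlarge it. Carried into an online system, it can overcorrect. Assuming 20% when 6% exchanges would put these results about 44‰ too high, distorting the inferred diet.

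This online treatment can give only about 6%, roughly 5–10%. Agreement between laboratories is incomplete, so check the fraction, f, in every sample. Weigh two 0.3–0.4 mg aliquots into silver, and equilibrate one with −250‰ water and the other with +800‰, expecting them to differ by about 60–65‰. Calculate f as that difference divided by 1050α, stating the fractionation factor α. Then use δnon-exchangeable = (δtotal − f × δexchangeable)/(1 − f), where δexchangeable = α(δwater + 1000) − 1000.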